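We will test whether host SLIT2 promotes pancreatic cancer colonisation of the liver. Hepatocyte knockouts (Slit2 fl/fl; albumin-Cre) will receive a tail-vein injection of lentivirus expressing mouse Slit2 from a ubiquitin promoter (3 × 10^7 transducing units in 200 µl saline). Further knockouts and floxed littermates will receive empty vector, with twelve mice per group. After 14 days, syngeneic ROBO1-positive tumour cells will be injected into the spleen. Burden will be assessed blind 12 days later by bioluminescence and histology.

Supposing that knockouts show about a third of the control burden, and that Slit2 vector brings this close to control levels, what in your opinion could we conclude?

We have two comparisons to work with. Deleting Slit2 in the liver epithelium cuts burden to a third, and supplying Slit2 restores it. All groups receive lentivirus, so vector-induced inflammation is matched.

Could the knockout deficit come from Cre itself, or from a liver that developed differently? Either would have to cause a threefold reduction and also be offset by two weeks of Slit2 expression in the adult. Albumin-Cre is generally well tolerated, so missing SLIT2 is much the simpler explanation.

We should also ask where the vector goes. Intravenous lentivirus with a ubiquitin promoter can express in Kupffer cells, sinusoidal endothelium and spleen as well as hepatocytes, so we may not restore the original source or concentration. For a secreted protein, that does little harm to the argument: the knockout identifies the source, and the rescue tests the molecule. For splenic expression to mislead us, it would have to boost seeding independently by about the amount the knockout lost. That is less likely than replacement, and liver histology ensures that we are not merely counting light from a splenic tumour.

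We could reasonably conclude that host SLIT2, most likely from hepatocytes, promotes liver colonisation by these cells, and that the deficit is reversible in adults. Measuring hepatic SLIT2 would show how physiological the rescue is. A day 12 endpoint does not separate initial survival from outgrowth, and splenic injection bypasses escape from a primary tumour. To claim that SLIT2 acts through tumour ROBO1, we would need to show that removing that receptor abolishes the effect.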